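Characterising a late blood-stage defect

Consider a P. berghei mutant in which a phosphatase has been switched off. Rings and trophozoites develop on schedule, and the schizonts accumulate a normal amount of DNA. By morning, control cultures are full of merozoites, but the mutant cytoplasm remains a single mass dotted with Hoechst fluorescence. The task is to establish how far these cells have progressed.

Two counts are required, because an undivided nucleus can contain several segregated chromosome sets. Equating fluorescent dots with nuclei may conceal an almost total failure of the last division.

From one late sample, tally nuclear bodies by Giemsa and foci by Hoechst. For each stain, compare the proportions of mutant and control schizonts exceeding ten. Abundant foci with scarce Giemsa nuclei are consistent with segregation without final division. Report both tallies. This interpretation has had little validation, and smears can blur adjacent nuclei together, so a firm conclusion requires envelope imaging.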